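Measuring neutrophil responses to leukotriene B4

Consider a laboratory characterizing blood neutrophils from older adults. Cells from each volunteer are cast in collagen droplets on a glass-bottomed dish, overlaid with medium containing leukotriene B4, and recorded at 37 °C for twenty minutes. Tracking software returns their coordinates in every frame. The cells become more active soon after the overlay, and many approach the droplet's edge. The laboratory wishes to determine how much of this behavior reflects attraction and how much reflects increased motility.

The customary approach is to subtract the outward movement seen with equal attractant in gel and medium, but this control is not necessarily free of gradients. Collagen may adsorb attractant and lower its free concentration inside the droplet. Any resulting outward migration is real chemotaxis, which subtraction removes. A drift that costs a strong responder a tenth of its signal could cost a weak responder half.

Prepare four conditions per volunteer: gradient (attractant in medium), baseline (none), uniform (both compartments) and reversed (gel only). Select a single analysis window from pilot time courses, since the response may wane within the recording. Hold the frame interval constant and follow stationary beads in the gel. Frames a few seconds apart can generate several µm/min of false speed, whereas widely spaced frames overlook turns.

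From each cell's radial distance r, obtain v = mean[r(t+Δt) − r(t)]/Δt. Also obtain s = mean(step length)/Δt and the chemotactic index v/s. Establish that baseline v is near zero, then calculate the following, with confidence intervals across volunteers:

Chemotaxis = v(gradient) − v(baseline).

Chemokinesis = s(uniform) − s(baseline).

Two checks support the directional result. Reversed droplets should show inward movement, although differing exposure histories can change its size. In addition, observed v should exceed the values obtained by randomly rotating stimulated tracks about their starting points, away from the rim. This second check is useful because sluggish baseline cells cannot display artifacts that depend on movement.

Always present v(uniform) as a separate result. Where it is positive, v(gradient) − v(uniform) is conservative, and an absent difference does not exclude attraction.

Knowledge of this drift rests on limited work in one droplet system. Adsorption remains a hypothesis, and cellular consumption or edge effects may contribute. Each laboratory should therefore measure its own drift. The customary subtraction is acceptable when there is none, or when free attractant has been shown to be uniform.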